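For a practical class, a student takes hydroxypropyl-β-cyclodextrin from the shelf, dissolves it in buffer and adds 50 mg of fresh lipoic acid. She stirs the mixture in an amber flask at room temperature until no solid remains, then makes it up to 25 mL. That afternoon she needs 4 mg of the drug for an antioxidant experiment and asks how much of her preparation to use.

Question 1. When can combining these ingredients leave much less drug than was weighed?

Answer. High-energy milling can do so even with cooling, probably because collisions heat and shear the fragile solid.

Question 2. Does that concern apply to her flask?

Answer. It does not. She only stirred the ingredients at room temperature, and everything dissolved, so the weighed amount is a sound basis for dosing.

Question 3. What volume should she take?

Answer. The concentration is 50 mg divided by 25 mL, or 2 mg/mL. She should pipette 2 mL.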